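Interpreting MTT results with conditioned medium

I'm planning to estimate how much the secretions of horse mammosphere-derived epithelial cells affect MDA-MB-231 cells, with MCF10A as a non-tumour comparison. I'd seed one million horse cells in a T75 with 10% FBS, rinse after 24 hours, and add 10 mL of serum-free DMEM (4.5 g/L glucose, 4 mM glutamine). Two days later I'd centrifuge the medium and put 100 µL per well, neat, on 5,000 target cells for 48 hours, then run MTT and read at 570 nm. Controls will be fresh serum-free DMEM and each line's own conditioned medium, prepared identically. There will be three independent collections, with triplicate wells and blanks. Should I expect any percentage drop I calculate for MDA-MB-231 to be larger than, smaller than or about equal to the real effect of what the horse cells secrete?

The main thing that could inflate your drop is spent medium, so it is worth doing the budget. Your 10 mL holds 250 µmol of glucose and 40 µmol of glutamine. Allowing for growth to two million horse cells, each using roughly 0.1 to 0.3 pmol of glucose an hour, two days removes about 10 to 30 µmol. That leaves over 20 mM glucose, probably most of the glutamine, and a few millimolar lactate, which the buffer can handle under the appropriate CO2. Your 5,000 target cells then need only roughly 0.1 µmol of the more than 2 µmol of glucose in each well. Consumption would have to be several times higher to starve them, and your self-conditioned control gives a useful check.

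Saturation of the MTT signal could shrink the drop, but 5,000 cells growing slowly without serum for two days should remain within the usual linear range.

You should therefore expect the calculated drop to be about equal to the real effect of the secretions under these serum-free conditions. Calculate it from blank-subtracted readings against fresh DMEM, with the self-conditioned result alongside, and describe it as a fall in viable-cell signal, since MTT combines killing, slower growth and metabolic change.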